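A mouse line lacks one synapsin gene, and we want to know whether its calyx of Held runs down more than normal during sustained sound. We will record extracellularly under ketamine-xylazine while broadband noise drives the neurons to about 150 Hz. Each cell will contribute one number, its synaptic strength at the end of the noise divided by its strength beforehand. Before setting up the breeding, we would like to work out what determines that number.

Let each spike spend a fraction f of the available resources R, which refill with time constant τ. At rate r, balancing (1 − R)/τ = frR gives R = 1/(1 + fτr). Our number is therefore

(1 + fτ × spontaneous rate)/(1 + fτ × evoked rate).

Fast spontaneous firing pushes this toward one in either genotype. Hence use young adult C57BL/6J mice, since 129S2 × C57BL/6J hybrids idle about twice as fast, and analyze cells below 20 Hz separately. This mechanism is inferred, so verify that your quieter cells depress more.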